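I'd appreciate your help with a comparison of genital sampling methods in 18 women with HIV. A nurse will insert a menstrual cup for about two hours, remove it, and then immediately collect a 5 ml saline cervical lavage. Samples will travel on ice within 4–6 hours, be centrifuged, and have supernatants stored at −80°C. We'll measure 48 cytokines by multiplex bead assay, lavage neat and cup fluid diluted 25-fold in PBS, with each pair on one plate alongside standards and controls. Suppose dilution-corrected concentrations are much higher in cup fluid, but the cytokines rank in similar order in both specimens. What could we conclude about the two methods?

A cup collects essentially undiluted secretions, and multiplying by 25 recovers their original concentration. Lavage washes a small, unknown volume of secretion into 5 ml of saline, so even a neat sample is already heavily diluted. If it picks up roughly 0.1 to 0.5 ml, concentrations will fall about 10- to 50-fold. Because dilution affects all cytokines together, their order should be preserved.

Since the cup always comes first, it could remove fluid that the lavage would otherwise recover. That may widen the gap somewhat, so the exact ratio applies to this collection sequence. To explain the finding, though, depletion would have to create most of the difference, and saline dilution alone predicts an order of magnitude or more from a surface that stays moist and keeps secreting. Irritation would tend to raise some lavage cytokines, narrowing the gap, and two hours with a soft cup is unlikely to reorder analytes whose concentrations span several orders of magnitude. Shared handling and running each pair on one plate also make a processing explanation unlikely.

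You could conclude that the two methods capture a broadly similar relative cytokine profile, with the cup providing a much more concentrated specimen. The cup is a reasonable alternative to lavage for describing that profile in these women, although absolute concentrations from the two methods are not interchangeable.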